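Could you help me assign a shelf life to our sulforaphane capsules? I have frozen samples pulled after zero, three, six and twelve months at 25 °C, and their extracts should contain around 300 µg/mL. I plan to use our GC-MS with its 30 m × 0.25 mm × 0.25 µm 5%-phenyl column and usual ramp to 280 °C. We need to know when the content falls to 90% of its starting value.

Change the oven program before collecting any stability data. On that ramp, sulforaphane can decompose inside the column, and the loss could exceed the 10% change you care about. You cannot assume it cancels between samples.

With helium at 1.5 mL/min, start at 60 °C for 1 minute, rise at 10 °C/min to 150 °C and stay there for 14 minutes, or longer if sulforaphane has not cleared. Bake out afterward. Use a 225 °C inlet split 20:1 and a 250–290 °C transfer line, where exposure is too brief to matter much.

Next, scan a pure standard and view m/z 113 from start to finish. A broad rise before sulforaphane with the spectrum of 3-butenyl isothiocyanate means column decomposition, even when that compound's early peak is tiny. If you see it, lower the hold temperature. Evidence for this loss is only qualitative, so compare both programs on your instrument.

Then calibrate with an internal standard, assay your pulls and regress content on time. Set the shelf life where the lower one-sided 95% confidence bound reaches 90% of initial content.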